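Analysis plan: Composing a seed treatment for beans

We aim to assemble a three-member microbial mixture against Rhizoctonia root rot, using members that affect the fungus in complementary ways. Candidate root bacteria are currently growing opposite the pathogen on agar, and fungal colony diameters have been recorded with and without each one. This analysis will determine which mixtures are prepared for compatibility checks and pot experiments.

Equally inhibited colonies can be alive or dead, so diameters alone cannot identify complementary members. We will replate equal, bacteria-free mycelial plugs from every plate and, once controls grow well, calculate vitality as 100 × treated regrowth/control regrowth, excluding the plug. Triplicate tests will cover two pathogen strains, because killing can be strain-specific, and a non-antagonistic bacterium, because inactive neighbours also slow growth. Mixtures will combine isolates giving near-zero vitality with reversible inhibitors that exceed that baseline. Whether killers protect plants better is unknown, so the pots will also test each type alone.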